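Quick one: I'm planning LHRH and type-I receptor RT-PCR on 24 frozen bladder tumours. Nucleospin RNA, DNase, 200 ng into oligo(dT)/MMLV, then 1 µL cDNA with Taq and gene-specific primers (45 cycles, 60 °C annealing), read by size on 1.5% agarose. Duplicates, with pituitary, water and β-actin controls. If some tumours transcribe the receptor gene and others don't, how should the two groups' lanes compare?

Forty-five cycles can reveal a few template molecules, so residual genomic DNA deserves consideration. To mimic receptor mRNA, it would have to survive column purification and DNase, then give a product of the same size. The receptor gene has introns, so primers in different exons would give a much larger genomic product or none. Even with primers within one exon, DNase makes this an unlikely explanation, and a reaction without reverse transcriptase would settle it.

Non-specific products can also accumulate late. However, annealing at 60 °C limits mispriming, and primer dimers generally run below 100 bp, apart from a typical amplicon. An artefact would have to migrate alongside the pituitary product in both duplicates to mislead, which is unlikely.

Tumours transcribing the receptor gene should therefore show a discrete band at the predicted size, level with the pituitary band, while the others should have no band at that position. Both groups should show β-actin, and water should give no specific product. A sample lacking β-actin is uninterpretable. LHRH is scored separately and may appear in either group. The comparison is one of presence or absence, since brightness after 45 cycles says little about transcript abundance.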